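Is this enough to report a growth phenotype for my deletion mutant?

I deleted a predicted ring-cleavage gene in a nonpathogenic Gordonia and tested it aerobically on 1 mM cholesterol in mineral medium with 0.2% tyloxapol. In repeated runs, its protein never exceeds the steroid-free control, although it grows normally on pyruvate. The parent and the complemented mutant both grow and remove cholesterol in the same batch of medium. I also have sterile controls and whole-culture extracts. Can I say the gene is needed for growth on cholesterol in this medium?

Yes, report that the gene is required for growth on cholesterol under your stated conditions.

A negative from a single formulation is doubtful when nobody has shown that the formulation suits that strain and that steroid. With a new isolate, you would try no carrier, methyl-β-cyclodextrin and tyloxapol before scoring it, because success with another organism or another steroid does not establish adequate delivery.

Your parent strain grows on the same steroid in the same medium, and restoring the gene restores growth. Delivery is therefore already shown to work for this pair, and the defect follows the deletion. You do not need other carriers to support your claim.

Present net growth for all three strains as protein with cholesterol minus protein without it. Give the fraction removed as 1 − (cholesterol in culture ÷ cholesterol in sterile control). Check the extracts for accumulating intermediates, since a blocked mutant may still transform cholesterol without growing. Put the tyloxapol concentration and incubation time in the figure legend.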